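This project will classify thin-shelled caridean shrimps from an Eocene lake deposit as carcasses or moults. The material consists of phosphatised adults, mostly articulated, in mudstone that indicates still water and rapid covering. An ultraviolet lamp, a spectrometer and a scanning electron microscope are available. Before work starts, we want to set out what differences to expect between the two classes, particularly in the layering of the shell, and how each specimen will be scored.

We should be prepared for both classes to be layered. Thin-shelled prawn moults can retain endocuticle lamination down to the fine inner laminae, so the lobster practice of calling laminated specimens carcasses could inflate our death count. This is known from limited evidence in phosphatised adults of one freshwater prawn species, and we will treat it as a risk for our carideans.

Scoring will follow a workable procedure whose accuracy has not been established.

1. We will confirm that these beds routinely preserve muscle. If they do not, its absence will carry no weight.

2. Every specimen will be searched for muscle in visible light and at 365 nm.

3. Because cuticle and muscle both glow, we will record emission spectra from spots of about 1 mm² under 365 nm light, with a 410 nm long-pass filter before the detector. Each will be normalised to its maximum and compared with known tissues from this deposit. Phosphatised muscle can add a broad band at 500–700 nm.

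4. Carapace loss will support moulting only in otherwise articulated bodies covered quickly in quiet water. Exposed carcasses can lose the carapace too, and moults can keep it.

5. Specimens with body muscle will be entered as carcasses. Those with cuticle alone will be probable moults, since muscle may have decayed or never mineralised. Doubtful cases will stay unassigned.

Before any conclusion draws on layering, we will select three to five muscle-bearing carcasses and as many clear moults of similar size from the same beds. Existing breaks at matching body positions will be imaged by electron microscopy and scored for inner lamination blind to group.

If only moults consistently lack it, we will admit it as supporting evidence and confirm on more specimens or flat sections. If moults retain it, carcasses also lack it, or the groups cannot be established independently, specimens with no other evidence will be reported as indeterminate.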